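A family tree of cells, assembled by quick clustering, may put some cells on the wrong branches. Freezing it while refitting division times can badly inflate estimated growth, probably because the times compensate for those placements. Any untested structure can pass its errors to the estimates in this way.

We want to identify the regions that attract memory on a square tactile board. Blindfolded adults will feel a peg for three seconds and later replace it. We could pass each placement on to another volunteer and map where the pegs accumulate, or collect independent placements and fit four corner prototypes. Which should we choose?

The second option freezes a count, as the biologist freezes a tree, so extra regions would be absorbed into four points and lost. In vision, prototype fits can undercount, and putting them at corners leaves that untested. Graded structure near edges and vertices is established there, but only suspected for touch. Choose the first option, which can reveal it.

1. Start about 500 chains at random positions.
2. Pass placements to new volunteers about 20 times, continuing until the distribution settles.
3. Confirm attraction by checking that nearby errors share a direction.
4. Map the whole density, initially smoothing at 0.025 of board width.
5. Count peaks that withstand changed smoothing and halving the chains, and record exploration time and smoothing with the count.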